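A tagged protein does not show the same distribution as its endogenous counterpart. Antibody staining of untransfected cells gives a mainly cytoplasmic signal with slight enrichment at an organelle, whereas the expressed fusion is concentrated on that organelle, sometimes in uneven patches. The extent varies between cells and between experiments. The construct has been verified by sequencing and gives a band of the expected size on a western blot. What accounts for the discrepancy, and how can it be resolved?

The likeliest cause is overexpression. Excess protein can escape the partners or regulation that normally keep it cytoplasmic, then accumulate and cluster on the organelle. Variable expression would explain the differences between cells and experiments.

Plot organelle enrichment against brightness in individual cells, and stain with the antibody to compare expression with untransfected neighbours. The pattern points to the fix:

- If dim cells look normal, reduce expression. Use five- to tenfold less plasmid, topped up with empty vector, and image earlier. A weak or inducible promoter in a stable line is more reproducible.
- If patches persist at low expression, suspect tag oligomerisation, which strengthens weak membrane binding. Even a dimeric tag such as GST can be enough, probably because each bound molecule brings a partner that can also bind. Switch to a monomeric fluorophore such as mEGFP, or a small epitope tag.
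- If even a monomeric tag mislocalises, it may mask a regulatory region. Move it to the other terminus with a flexible linker, and compare with untagged protein.
- If the fusion looks different live and fixed, or the antibody misses the patches, suspect extraction or epitope masking. Compare formaldehyde with methanol fixation.

Also confirm that the antibody signal disappears after knockout or knockdown, since cytoplasmic background can hide real organelle enrichment.

If the discrepancy remains, tag the endogenous locus and check by fractionating untransfected cells.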